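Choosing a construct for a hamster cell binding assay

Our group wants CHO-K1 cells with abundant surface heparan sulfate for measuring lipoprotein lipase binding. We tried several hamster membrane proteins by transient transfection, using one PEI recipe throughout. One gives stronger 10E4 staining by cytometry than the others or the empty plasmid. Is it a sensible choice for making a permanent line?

It may be, but its advantage could disappear once the PEI is gone. That polymer promotes uptake of the very proteoglycans you are staining. A protein that opposes the uptake wins a comparison made with one shared recipe, yet may add nothing in a stable line grown long after exposure. The evidence for this behavior is slim and comes from human cells, so test it in CHO before selecting clones.

Introduce your favorite, one of the other proteins and the empty plasmid with Lipofectamine, and repeat the PEI versions in parallel. Lift them without trypsin, together with an untreated culture. Trust the lipid comparison only if its empty-plasmid sample retains untreated staining, and otherwise electroporate. Make sure surface expression is similar by both routes, using a probe with no affinity for heparan sulfate.

For each route, divide the candidate's median fluorescence by the empty plasmid's after subtracting background. Go ahead if independent repeats show a gain by both routes that also beats the untreated culture. If the candidate only restores some of what PEI removed, keep looking.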